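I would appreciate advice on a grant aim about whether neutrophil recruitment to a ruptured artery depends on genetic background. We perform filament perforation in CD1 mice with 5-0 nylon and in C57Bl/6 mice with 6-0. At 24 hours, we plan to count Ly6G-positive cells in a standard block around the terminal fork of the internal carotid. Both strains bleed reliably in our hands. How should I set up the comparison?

Collect the whole intracranial carotid, beginning at the carotid canal, and center each count on that animal's verified tear. C57Bl/6 punctures usually seem to lie proximally, where the artery bends sharply after entering the skull. CD1 arteries are straighter, and their punctures appear more scattered, with perhaps half still proximal. Your standard block could therefore contain wounds more often in CD1 mice and mimic stronger recruitment.

The evidence is slim and cannot separate strain from filament size. Your design has the same confound, so match filaments if feasible. Map each combination in freshly euthanized animals by advancing about 2 mm past resistance, leaving the nylon in and exposing its exit. Resistance alone will not tell you the site.

When harvesting, watch the artery as you cut it flush with the canal's inner opening. Include the fork, a middle cerebral stump and the proximal anterior cerebral artery. Section from the canal end, find a breach between intact stretches, and count within a fixed distance of it. If it is absent or clipped, search the stump in the skull base. Report tear locations alongside the counts.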